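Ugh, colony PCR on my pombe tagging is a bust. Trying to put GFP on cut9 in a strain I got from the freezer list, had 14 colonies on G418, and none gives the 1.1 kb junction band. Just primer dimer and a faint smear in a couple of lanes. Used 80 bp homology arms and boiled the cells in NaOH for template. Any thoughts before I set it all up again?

My first suspect is the template, since NaOH preps from pombe are temperamental. Keep the 14 clones and test a few lysates with a proven genomic primer pair giving about 1 kb.

If that fails, suspend a little fresh growth in 100 µl of 200 mM lithium acetate with 1% SDS and heat at 70°C for 5 minutes. Add 300 µl ethanol, spin, wash with 70% ethanol and resuspend in 100 µl water. Spin again and use 1 µl for 35 cycles.

If the control works, suspect the junction primers. Check their orientation against your map, try a 50 to 60°C gradient, and ideally shorten the product to about 500 bp.

The clones could also be wrong, as 80 bp arms often give off-target integration. Amplify across the cut9 stop codon alongside the parent. A haploid that retains the short wild-type band is untagged. Restreak on G418 to eliminate unstable transformants, and include the parent in case that freezer strain already carries kanMX.

If all 14 are untagged, retransform with 300 to 500 bp arms made by fusion PCR, and allow overnight recovery on YES before selection.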